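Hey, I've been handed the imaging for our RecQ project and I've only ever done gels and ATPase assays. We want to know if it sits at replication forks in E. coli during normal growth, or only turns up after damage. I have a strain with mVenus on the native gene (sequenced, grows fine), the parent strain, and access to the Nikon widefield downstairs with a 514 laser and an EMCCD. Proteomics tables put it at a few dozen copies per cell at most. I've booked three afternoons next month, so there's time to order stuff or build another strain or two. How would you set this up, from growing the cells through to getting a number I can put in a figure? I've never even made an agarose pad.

I'd measure how often RecQ spots coincide with a fork marker, with and without damage. Start now by building a control with mVenus alone under recQ's expression signals, keeping RecQ intact. Free fluorophore can give stationary spots at fork-like positions, which untagged cells won't reveal. This varies between labs, so measure yours. Move mCherry-dnaN into all three strains by P1 transduction, and check the Nikon has roughly 561 nm excitation.

- Grow cells in M9 glycerol to OD600 0.2 for low background and few forks. Give half 30 minutes with 50 ng/ml ciprofloxacin. Include washed stationary-phase cells in salts to test replication dependence.
- Melt 1.5% agarose in medium (salts for stationary cells), set it in a Gene Frame under a second slide, then uncover it. Add 1 µl of cells, let it dry and seal with a clean No. 1.5 coverslip. Image within 20 minutes.
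- Use the 100x oil objective and focus in transmitted light, since mVenus bleaches quickly. Take mVenus first, trying 100 to 500 ms exposures to blur moving molecules, then mCherry.
- Spend your first afternoon on settings, using the untagged-RecQ control to set the spot threshold, HolD-mVenus (three or four per fork) to check sensitivity and multicolour beads to align channels. Aim for three independent cultures, with 300 cells per condition each.
- Segment with Cellpose and find spots with TrackMate. Plot spots per cell and the percentage of forks with RecQ within 200 nm, against randomised positions within the nucleoid region. Only an excess over mVenus alone counts as binding.

No excess could mean binding is below your detection limit or brief, so try 20 ms movies next. HaloTag with JF549 is the brighter fallback, paired with YPet-DnaN.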